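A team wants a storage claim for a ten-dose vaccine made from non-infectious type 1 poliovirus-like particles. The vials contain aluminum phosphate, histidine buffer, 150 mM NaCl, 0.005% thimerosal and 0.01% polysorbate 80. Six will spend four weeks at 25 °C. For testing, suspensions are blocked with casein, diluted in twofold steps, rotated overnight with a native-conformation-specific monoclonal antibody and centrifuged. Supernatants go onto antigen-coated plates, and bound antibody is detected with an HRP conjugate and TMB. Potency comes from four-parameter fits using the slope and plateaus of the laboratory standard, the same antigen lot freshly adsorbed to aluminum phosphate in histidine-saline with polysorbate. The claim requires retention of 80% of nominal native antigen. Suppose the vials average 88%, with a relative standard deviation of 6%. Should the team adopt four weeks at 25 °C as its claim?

Sampling error is not the main obstacle. A relative standard deviation of 6% across six vials gives a standard error of about 2.2 percentage points and a one-sided 95% lower limit near 84%. The antibody is conformation-specific, so denatured particles should not count. Incomplete desorption is irrelevant because the antigen is tested on the adjuvant, and nonspecific antibody uptake by aluminum phosphate is addressed by the casein and the similarly adsorbed standard.

The standard does differ in one ingredient, however, since it lacks thimerosal. That preservative is known to damage native poliovirus antigen, particularly with warmth, so 88% retention deserves a look at how the number arises. The assay measures leftover antibody, and anything that lowers the plate signal is read as more antigen in the vial.

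Direct inhibition of HRP is unlikely, because washing should remove the preservative before the conjugate is added. But soluble thimerosal stays in the supernatant after centrifugation and reaches the coated plate, which itself must carry native antigen to capture this antibody. If it damages that coating, or impairs the antibody overnight, less antibody binds and potency is overestimated. The preservative could thus destroy antigen in the vial while concealing the loss in the assay. Dilution does not rule this out, because thimerosal and antigen are diluted together, and imposing the standard's slope and plateaus could hide an abnormal curve. Close agreement among vials would not reveal a bias that all of them share.

This interference is a risk that has not been demonstrated, but it acts in the direction of a false pass, and the margin is only eight points. The team should not adopt the claim yet, and that judgement is firm. It should first run antigen-free formulation, with and without thimerosal, through the whole assay at the same dilutions. Matching signals would support the 88% and the claim, whereas suppression by thimerosal would mean remeasuring the vials after washing the preservative from the adsorbed antigen.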